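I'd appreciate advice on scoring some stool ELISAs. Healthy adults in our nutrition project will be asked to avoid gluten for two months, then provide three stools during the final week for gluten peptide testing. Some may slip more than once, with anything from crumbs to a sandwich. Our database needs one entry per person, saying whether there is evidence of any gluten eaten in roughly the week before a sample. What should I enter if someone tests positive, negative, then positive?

The usual approach is to take each positive as evidence of recent gluten, and its weakness is that it cannot tell you which intake was responsible. That causes trouble when detections are being assigned to successive doses. Following 2 g in capsules, a healthy adult can test negative for several days and then positive again at about a week, so a later dose may get undeserved credit.

Your database asks only whether any gluten was eaten in roughly the preceding week. The last positive might come from the same sandwich as the first, or from crumbs eaten since, and the answer would be yes either way. The ordinary reading is right for you.

Run the assay with its normal cutoff and make one entry from the three results. Where all are negative, write "not detected", which leaves room for a small exposure that the test missed. Where any is positive, including the pattern you describe, enter "yes, evidence of recent gluten intake".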